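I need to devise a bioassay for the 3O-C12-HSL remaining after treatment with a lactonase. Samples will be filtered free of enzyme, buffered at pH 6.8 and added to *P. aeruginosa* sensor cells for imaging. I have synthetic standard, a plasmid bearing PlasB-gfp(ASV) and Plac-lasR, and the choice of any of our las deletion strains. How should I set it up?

The plasmid looks self-sufficient, which tempts me to remove the host's equivalent genes. But carrying a gene doesn't ensure making enough protein, and a sensor's behaviour depends on the cell running it. Since darkness will mean "signal destroyed", an unresponsive or slow sensor would flatter the enzyme.

Plac-lasR can leave this species without detectable LasR activity, probably because Plac performs poorly. That isn't every lab's experience, so I'll test ΔlasI against ΔlasI ΔlasR for six hours, with solvent and 1 µM signal. Unless complementation is clear, chromosomal lasR stays.

The tagged GFP may have a half-life near six hours, so I'll start uninduced and follow cells for at least that long before fixing an endpoint. Nor can I assume that 1 µM tops the curve. I'll space standards logarithmically from 1 nM to 10 µM or beyond, establish the plateau, fill in around the midpoint, and dilute samples into that region.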